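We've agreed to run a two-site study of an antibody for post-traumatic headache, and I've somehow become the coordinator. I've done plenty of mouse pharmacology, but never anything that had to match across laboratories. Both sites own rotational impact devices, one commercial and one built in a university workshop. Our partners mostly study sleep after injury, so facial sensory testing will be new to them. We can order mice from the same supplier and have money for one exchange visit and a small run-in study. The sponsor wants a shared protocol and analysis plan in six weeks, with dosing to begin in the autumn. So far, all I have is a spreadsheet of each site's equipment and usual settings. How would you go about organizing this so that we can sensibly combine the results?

I'd run one randomized, blinded experiment with sham and injured mice receiving antibody or isotype control at both sites. Match the injuries by contact point, measured head motion and righting time, since identical settings won't make the devices equivalent. Center both over bregma, because hits a few millimeters forward may give the same righting delay with little facial sensitivity.

Spend two weeks agreeing on animals, anesthesia, analgesia, dosing, testing time and one primary endpoint. Then use the visit to train your partners in facial testing, score the same mice independently, verify contact points with inked pistons and measure both devices with one sensor or camera.

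By week six, submit the protocol with run-in pass criteria and an analysis including site and treatment by site. Start ethics amendments now.

Run roughly eight injured and eight sham mice per site, requiring clear sensitivity at both before dosing one antibody lot. If one fails, check placement before raising the energy, then retrain and repeat, or give it the sleep outcomes.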